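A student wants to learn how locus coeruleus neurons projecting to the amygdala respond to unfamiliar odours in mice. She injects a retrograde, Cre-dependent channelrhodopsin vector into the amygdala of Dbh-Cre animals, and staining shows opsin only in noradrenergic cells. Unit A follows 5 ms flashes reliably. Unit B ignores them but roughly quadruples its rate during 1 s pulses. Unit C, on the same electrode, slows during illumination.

**Which units should she count as tagged?**

Both A and B qualify, provided each passes the long-pulse test. She should give ten to twenty 1 s pulses, 15–20 s apart, and compare each spike count with the preceding second. A tag requires a consistent rise (paired permutation test, p < 0.01) and matching evoked and spontaneous waveforms. C is untagged, although incomplete labelling means it could still project to the amygdala.

**Why does B's failure to follow flashes not disqualify it?**

These neurons charge slowly, and retrograde labelling yields small photocurrents, so reaching threshold can take tens of milliseconds. Insisting on short-pulse locking discards roughly a third to a half of light-excited cells. That requirement guards against synaptic excitation, yet noradrenergic cells here appear to inhibit their untransduced neighbours.

**How far can she trust this reasoning in mice?**

Support comes largely from young rat slices, and findings elsewhere are mixed, so it may not transfer. She should check key units by collision testing from the amygdala and use opsin-free mice to test for light artefacts.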